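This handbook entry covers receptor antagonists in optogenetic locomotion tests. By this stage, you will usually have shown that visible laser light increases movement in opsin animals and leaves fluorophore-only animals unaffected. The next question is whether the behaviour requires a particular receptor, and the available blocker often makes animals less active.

The usual first attempt is to inject only the opsin animals. Follow these steps instead.

1. Give both groups drug and vehicle with identical illumination, because a drug can create a light response in previously unresponsive controls. How often this happens is unknown.
2. Calculate light-on minus baseline movement, because percentages exaggerate rises from low baselines.
3. Subtract the control mean change from the opsin mean change within each treatment, to remove the nonspecific response.
4. Report survival only if that difference is reliably positive under drug, because a rise alone can conceal blockade.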